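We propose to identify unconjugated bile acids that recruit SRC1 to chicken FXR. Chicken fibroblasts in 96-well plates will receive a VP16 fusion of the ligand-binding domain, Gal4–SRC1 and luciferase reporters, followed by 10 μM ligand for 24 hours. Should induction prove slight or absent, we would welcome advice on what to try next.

The design overexpresses one member of a dimer. Removing a molecule from its assembly can cost it contacts or stability, making real binding look feeble. A mutant cytokine can similarly bind one receptor chain poorly yet bind whole cells, probably through a second chain. Here the neglected component is RXR, and a shortage could make active bile acids look inert.

In HeLa cells, FXR can need cotransfected RXR even though Gal4 binds the DNA, and a potent agonist is no reliable substitute. I can only suspect this in chicken cells, but would test it first. Compare vehicle and your likeliest strong and weak agonists with and without unfused RXRα plasmid, titrating around 5 ng per well at constant total DNA. If responses emerge, adopt the lowest reliable dose throughout.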